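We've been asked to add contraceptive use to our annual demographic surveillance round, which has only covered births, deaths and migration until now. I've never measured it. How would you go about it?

I'd adapt the contraception questions from the DHS or PMA women's questionnaire and ask each woman aged 15 to 49 directly, in private, with a female interviewer. That is the big operational change, because the household informant who reports births and deaths can't reliably report contraception. Allow five to ten minutes per woman and up to three visits.

Ask whether she or her partner has done anything in the past month to delay or avoid pregnancy, then describe each method she hasn't named, even if she says no. Include implants and injectables, which can go unmentioned just as withdrawal and rhythm do. Prompting may not add much everywhere, so record spontaneous and prompted answers separately and compare them in your pilot. Record all methods, start date, source and last injection date. Add pregnancy, partnership status and time since last sex, plus fertility preferences if you want to study unmet need.

Get the ethics amendment started early, including consent arrangements for minors. Test local method names in about twenty cognitive interviews, pilot with fifty women, and avoid assigning interviewers to their own villages.

If interviewing everyone is too costly, a random sample of about 1,000 from your register gives roughly three percentage points either way, before any clustering. Add a monthly contraceptive calendar only if you need discontinuation or switching, since it takes much more training.

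Report modern and traditional use separately, for all women and for married women. Show how many use both, since counting only the most effective method hides their traditional use. Keep the wording and season fixed each year so that the trend means something.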